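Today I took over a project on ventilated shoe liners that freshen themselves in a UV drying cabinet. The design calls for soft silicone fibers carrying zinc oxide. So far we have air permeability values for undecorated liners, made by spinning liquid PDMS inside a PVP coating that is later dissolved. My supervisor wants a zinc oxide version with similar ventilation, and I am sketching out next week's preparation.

The usual shortcut, mixing oxide into the coating solution, can leave fused silicone with hardly any ventilation after washing. Neither neat fresh fibers nor a tiny oxide content would rule that out. I will therefore finish plain fibers first, with 24 hours at 100 °C and three ethanol rinses. Then they go into 0.2 mg/mL ZnO in isopropanol, at 0.5 mL per milligram of liner, for two hours under 365 nm light at 5 mW/cm². After rinsing and drying, I will compare their permeability with several untreated liners.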